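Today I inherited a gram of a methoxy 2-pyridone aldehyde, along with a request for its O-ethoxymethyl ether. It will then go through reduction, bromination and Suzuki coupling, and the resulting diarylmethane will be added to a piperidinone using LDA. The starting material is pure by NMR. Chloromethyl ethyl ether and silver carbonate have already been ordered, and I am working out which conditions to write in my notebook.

I will leave the silver unopened. With this chloromethyl ether it can protect nitrogen exclusively, and I might only discover that four steps later, when a normal-looking purple anion refuses the ketone. Dichloromethane could favour nitrogen as well. Instead I will try a little aldehyde at 0.3 M in dry DMF, adding DIPEA (2 equivalents) and the carcinogenic chloride (3 equivalents) in the hood, and allow three hours at room temperature. I expect mostly O-ether, though on scant precedent. After chromatography, I will advance only material whose acetal carbon appears near 91 ppm, rejecting the 71–78 ppm isomer.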